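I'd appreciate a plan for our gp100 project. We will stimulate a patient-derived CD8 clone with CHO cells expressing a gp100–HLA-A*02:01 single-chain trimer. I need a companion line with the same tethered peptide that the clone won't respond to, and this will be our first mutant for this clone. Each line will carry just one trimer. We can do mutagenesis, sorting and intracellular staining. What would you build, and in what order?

I would start with V152E. You will see K66A recommended because it silences many HLA-A2-restricted receptors, but in CHO-expressed trimers it still activates a hepatitis B E183-specific line. An untested K66A companion could therefore stimulate your clone. V152E silences the E183 line and an unrelated HIV Gag-specific receptor. Its advantage over K66A rests on the E183 line alone, and its effect on your clone is unknown, so the plan is built around testing it.

1. Change valine 152 to glutamate, counting from the beginning of the mature heavy chain and not from the beginning of the fusion protein.

2. Do this in the gp100 trimer. A trimer that your clone already ignores cannot show that recognition has been lost.

3. Transiently transfect separate CHO cultures with mutant and wild type, and keep a third untransfected.

4. Stain for total surface HLA-A2 and match expression between the transfectants. Take particular care here, since a poorly displayed agonist can pass for an inactive molecule.

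5. Coculture each population with your clone for three hours, and measure CD107a, IFN-γ and TNF.

6. Check that wild type activates, then compare the mutant with untransfected cells. They should look alike on all three markers. A response that is merely smaller than wild type's is still a response, and in that case you should screen other helix substitutions the same way.

7. Make stable clones and confirm the loss of activation.

Keep to your design of one trimer per line. A nonstimulatory V152E trimer can still boost the response to a little agonist on the same cell, so it should not be reused as inert filler.

Order V152E now, and make it your companion line once the stable cells leave your clone silent at matched expression.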